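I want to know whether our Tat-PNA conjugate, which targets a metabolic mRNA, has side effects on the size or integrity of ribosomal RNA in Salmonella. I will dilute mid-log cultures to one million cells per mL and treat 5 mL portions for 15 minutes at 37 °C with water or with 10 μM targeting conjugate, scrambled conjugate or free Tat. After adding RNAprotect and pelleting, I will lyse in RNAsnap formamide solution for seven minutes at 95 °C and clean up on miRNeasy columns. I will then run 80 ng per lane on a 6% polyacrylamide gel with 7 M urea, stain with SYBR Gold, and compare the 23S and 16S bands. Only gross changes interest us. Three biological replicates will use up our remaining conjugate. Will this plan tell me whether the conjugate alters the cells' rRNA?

Each tube contains five million cells, which at perhaps 50 to 100 femtograms of RNA apiece gives 250 to 500 ng before losses. That can supply an 80 ng lane, which SYBR Gold will readily show. Large rRNAs move slowly through 6% polyacrylamide, but gross degradation should be visible. Salmonella also naturally fragments its 23S rRNA, so your water control must define the normal pattern.

The same tube receives 50 nmol of conjugate. With about eight positive charges per Tat, that is 400 nmol of charge, against only about 1 nmol of RNA phosphate. Most should leave with the supernatant, but Tat binds bacterial surfaces, and retaining just a quarter of one percent would be enough to neutralize all the RNA released at lysis.

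Would your extraction separate them? Hot formamide disrupts base pairing, but does not reliably abolish electrostatic association. The guanidinium used in column cleanup should help, although it cannot rescue RNA already discarded as aggregates with the debris. Any complexes reaching the gel could smear or remain in the well, since urea does not screen charge. You could then see faint, shifted or missing bands from cells whose rRNA was intact.

Your controls would not settle this. Scrambled conjugate and free Tat could cause either real damage or the same extraction artifact, and the attached PNA may change how readily complexes aggregate. Three replicates would reproduce the ambiguity and exhaust your stock. I cannot say that enough will carry over, and normal bands would be reassuring, but altered bands would be uninterpretable as the plan stands.

Before treating the replicates, reserve about 5 nmol of each conjugate, which reducing the cultures to 4.5 mL will more than cover. Add roughly 0.5 and 4 nmol to untreated pellets along with the lysis solution, and process them beside an unspiked pellet. If the bands and yield stay normal, proceed. If they change, keep the remaining conjugate until you have an extraction, such as one using SDS and proteinase K followed by phenol, that passes this test.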